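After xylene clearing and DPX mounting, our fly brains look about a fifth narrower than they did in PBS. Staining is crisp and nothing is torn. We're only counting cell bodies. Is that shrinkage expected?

Yes, a fifth narrower is normal. Ethanol dehydration and xylene clearing remove water and lipid, so brains in DPX are noticeably smaller than in PBS. Cell number doesn't change, and with crisp staining and intact tissue you can go ahead and count.

The cell bodies will sit closer together, so use z steps of about 1 µm or less and mark each cell through the stack, since projections can merge neighbours. Report counts per brain, hemisphere or cluster, because shrinkage inflates densities per unit volume.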